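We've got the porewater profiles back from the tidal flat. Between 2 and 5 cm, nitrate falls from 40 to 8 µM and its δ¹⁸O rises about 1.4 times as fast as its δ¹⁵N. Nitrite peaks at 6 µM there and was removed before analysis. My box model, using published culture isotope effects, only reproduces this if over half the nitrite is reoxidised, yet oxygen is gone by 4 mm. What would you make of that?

I would take it as evidence that nitrite is returning to nitrate, but I wouldn't trust the figure of over half. Nitrate reduction alone gives a slope near one or below. However, the reoxidation needed to reach 1.4 depends strongly on the assumed isotope effects and nitrite exchange with water, and culture values may transfer poorly.

My first candidate is anaerobic cycling through nitrite oxidoreductase. Anammox turns about a fifth of its nitrite into nitrate, too little alone, but the enzyme is reversible and can move isotopes with little net oxidation. Next is intermittent oxygen from burrows or tidal flushing, which microprofiles easily miss. Having 40 µM nitrate at 2 cm makes that worth checking. Also test your nitrite removal on a spiked standard, since leftovers matter with only 8 µM nitrate.

First rerun the model across plausible isotope effects and exchange rates, using measured porewater δ¹⁸O and adding diffusion and anammox. For anammox oxygen isotope effects, start from values obtained in near-natural water but test the full range, since rapid exchange may bias fits from strongly ¹⁸O-labelled water. See how low the required reoxidation can go.

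Then incubate sediment from 2 to 5 cm anoxically with ¹⁵N-nitrite and unlabelled nitrate, alongside killed controls and a ¹⁵N-ammonium treatment with unlabelled nitrite for anammox. Label appearing in nitrate shows that the return pathway works without oxygen. If none appears, look at irrigation with a bromide tracer, and save nitrite for isotope analysis next time.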